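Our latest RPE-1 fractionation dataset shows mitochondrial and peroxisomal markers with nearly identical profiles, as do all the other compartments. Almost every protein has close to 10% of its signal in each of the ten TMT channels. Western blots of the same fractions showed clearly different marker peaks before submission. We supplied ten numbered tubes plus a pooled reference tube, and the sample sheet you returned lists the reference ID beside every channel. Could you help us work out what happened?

The likeliest explanation is that the pooled reference was labelled in all ten channels. That would give about 10% per channel and match the sample sheet, while your blots show that the fractionation worked. The sheet alone doesn't prove it, because that ID could simply name the normalisation reference.

We would check in this order:

1. Inspect the raw reporter intensities for a few strong markers. If they peak as your blots do, the fault is in the processing, such as channel mapping or normalisation, and reanalysis should recover the data.

2. If they are flat, compare the labelling record and remaining tube volumes. A depleted reference and untouched numbered tubes would point to the wrong tube being used, so we would need to label the fractions afresh.

3. If the correct tubes were used, run a little of two contrasting digests separately by LC-MS. Identical compositions would suggest mixing before labelling, while distinct ones would implicate a later step, such as pooling before quenching. Ordinary co-isolation interference rarely flattens profiles this completely.

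Please keep any remaining fractions at −80°C and send us your tube list and blots. If identical material was labelled, no reanalysis can restore the profiles, but about 10 to 25 µg per fraction should cover a rerun. You would only need to fractionate again if neither of us has material left.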